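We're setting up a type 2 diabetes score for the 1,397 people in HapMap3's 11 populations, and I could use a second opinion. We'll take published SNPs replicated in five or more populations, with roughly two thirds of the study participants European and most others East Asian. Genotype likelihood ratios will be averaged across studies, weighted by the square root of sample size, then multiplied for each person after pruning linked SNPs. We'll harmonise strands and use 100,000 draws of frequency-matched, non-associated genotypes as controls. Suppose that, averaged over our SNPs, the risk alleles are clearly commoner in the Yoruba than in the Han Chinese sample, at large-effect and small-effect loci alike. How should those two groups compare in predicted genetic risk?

The step your control draws can't check is whether likelihood ratios from mostly European and East Asian studies carry over to the Yoruba. Linkage disequilibrium is generally shorter in West African populations, so a marker may track its causal variant less well, and variants important there may be missing altogether. That could substantially distort the score as a measure of real disease risk, although replication in five populations helps. It can't reverse the calculated ranking, because you apply the same weights to everyone's observed genotypes.

I also considered whether the averaging could upset the arithmetic. Likelihood ratios depend on allele frequencies in the source studies, so your scores will be centred on a largely European reference. Under approximately multiplicative effects, though, that adds the same offset to everyone's log score. The difference between group means is then roughly the sum, across SNPs, of twice the risk allele frequency difference times the log odds ratio. Reversing it would take heavily weighted loci favouring the Han Chinese, or strong departures from additivity on the log scale. Your supposition excludes the first, and the second is unlikely for common, well-replicated diabetes variants. Pruning and strand harmonisation deal with the other obvious routes to a reversal.

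So the Yoruba should have clearly higher predicted genetic risk than the Han Chinese, seen as a higher mean log score and median combined likelihood ratio, with some overlap between individuals. The size of the gap, and whether it is exceptional against your 100,000 draws, will depend on the actual frequencies and weights. Report it as higher predicted risk from these SNPs, since it won't establish greater total genetic liability or higher diabetes prevalence.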